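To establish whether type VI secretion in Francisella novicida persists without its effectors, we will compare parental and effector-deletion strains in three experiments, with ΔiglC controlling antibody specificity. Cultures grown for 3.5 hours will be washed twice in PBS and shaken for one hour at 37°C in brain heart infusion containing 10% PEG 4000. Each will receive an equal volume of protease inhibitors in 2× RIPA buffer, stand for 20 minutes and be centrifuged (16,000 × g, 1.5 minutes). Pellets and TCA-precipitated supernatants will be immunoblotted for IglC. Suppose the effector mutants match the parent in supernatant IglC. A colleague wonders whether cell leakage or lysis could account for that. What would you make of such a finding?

Supernatant IglC indicates secretion only if the cells remain intact until they are separated from the medium. Here, an equal volume of 2× RIPA is added before centrifugation, so whole bacteria spend 20 minutes in full-strength lysis buffer, typically about 1% nonionic detergent, 0.5% deoxycholate and 0.1% SDS. Some Gram-negative bacteria withstand detergents fairly well, but Francisella cannot be expected to stay sealed in that mixture. Complete lysis is unnecessary to spoil the comparison. IglC is abundant inside the cells and usually only a minority is exported, so even partial release could equal or swamp the secreted signal. Any leakage from washing or PEG exposure is probably minor by comparison.

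The planned control cannot reveal this. The ΔiglC strain gives no band whether its cells are intact or broken. Substantial IglC remaining in the pellets would not exclude partial lysis either. Strains making similar amounts of IglC would release similar amounts into detergent, regardless of whether their secretion systems work, and would do so reproducibly in all three experiments.

The colleague's explanation is therefore the likeliest one. Matching bands would mainly reflect similar IglC content and detergent release, leaving open whether secretion persists without the effectors. The experiment should be repeated with the cells pelleted first, the supernatant passed through a 0.22 μm filter and treated with detergent-free protease inhibitors before TCA precipitation, and RIPA reserved for the pellet. It should include a secretion-defective strain that still makes IglC, such as ΔpdpB, and a blot for a cytoplasmic protein such as RNA polymerase. Parental levels of supernatant IglC in the effector mutants would support continued secretion only if ΔpdpB supernatants lack IglC and the cytoplasmic marker stays in the pellets.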